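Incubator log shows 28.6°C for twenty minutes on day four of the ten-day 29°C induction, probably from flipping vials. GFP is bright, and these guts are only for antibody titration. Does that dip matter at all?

No, that dip doesn't matter, so carry on as planned. At 28.6°C, temperature-sensitive Gal80 is still largely inactive, and twenty minutes is negligible in a ten-day induction. A change of 0.4°C is ordinary for an opened door, and the food in the vials will have cooled even less than the air. Your bright GFP confirms that the induction is working, so there's no need to extend it.

For the titration, pool the guts after fixation and split them into groups of about five, so that differences between vials are spread evenly. Try three or four dilutions around the recommended one. Without a recommendation, 1:100, 1:300, 1:1,000 and 1:3,000 is a sensible range for a serum or purified antibody, while hybridoma supernatants usually need something nearer 1:10 to 1:100. Keep the secondary concentration and incubation times constant, and include a tube without primary to show the background.

Image the same gut region throughout, with settings chosen so that the brightest sample doesn't saturate. Because the GFP is strong, use a red or far-red secondary and scan sequentially to avoid mistaking bleed-through for staining. Then pick the most dilute condition that still gives a clear specific signal. If these flies express a hairpin against the antibody's target, titrate on control guts and use the knockdowns to check specificity.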